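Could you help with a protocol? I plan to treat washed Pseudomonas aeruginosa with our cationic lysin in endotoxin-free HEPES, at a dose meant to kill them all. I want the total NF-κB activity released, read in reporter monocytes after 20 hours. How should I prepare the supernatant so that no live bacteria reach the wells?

Any step that strains out one unwanted thing also selects among everything else, and target that travels with the waste goes uncounted. Soil scientists meet this when rinsing salt from mineral fractions, which takes away carbon too.

Your equivalent would be the customary 0.22 µm filter. It can wipe out a lysin supernatant's NF-κB signal, possibly by catching lysin-bound aggregates, and you would wrongly call the debris inert. That is known for just one enzyme and strain, so measure it for yours.

Keep your main sample unfiltered. Neutralise residual lysin in 100 µL, plate it, and require no colonies after at least overnight at 37°C. If any grow, strengthen the treatment or use fewer bacteria. Assay with antibiotics that cover your strain, and filter only a matched portion to see what is lost.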